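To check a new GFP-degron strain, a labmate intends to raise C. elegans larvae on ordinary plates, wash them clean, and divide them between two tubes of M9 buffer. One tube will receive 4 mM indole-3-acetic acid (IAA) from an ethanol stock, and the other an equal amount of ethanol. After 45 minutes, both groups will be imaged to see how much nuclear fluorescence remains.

This plan is sound. Auxin can confound feeding when OP50 has to grow on plates with about 4 mM ethanol-dissolved IAA, where lawns are poorer than with water-dissolved potassium naphthaleneacetate. These larvae, however, share the same food beforehand and meet IAA only briefly in bacteria-free buffer. There is no lawn to differ between the groups, and the ethanol is already matched, so food gives no reason to change auxin. Go ahead with IAA, and report background-subtracted fluorescence relative to the mean of the ethanol-only group.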